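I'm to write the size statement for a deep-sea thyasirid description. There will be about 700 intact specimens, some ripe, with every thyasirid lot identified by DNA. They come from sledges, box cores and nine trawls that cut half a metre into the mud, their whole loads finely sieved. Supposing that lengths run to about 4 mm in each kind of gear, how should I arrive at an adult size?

Mixed species would be most people's first concern, but the DNA identifications cover that.

What catches my attention is the reliance on agreement among samples, which is cheap if one flaw runs through them all. Sequencing a PCR band, for example, can't show that an isolate carries a gene, since stray template satisfies both tests. Sledges and shallow cores can similarly agree on a small thyasirid while larger, differently shaped individuals escape, possibly through depth or rarity.

For that to explain my ceiling, every sample would need to be shallow or small. These trawls are both deep and voluminous, so their agreement is the independent evidence that supports small size. I'll follow ordinary practice: measure the shells, give the observed maximum and the lengths of ripe animals, list the gear, and describe the species as small.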